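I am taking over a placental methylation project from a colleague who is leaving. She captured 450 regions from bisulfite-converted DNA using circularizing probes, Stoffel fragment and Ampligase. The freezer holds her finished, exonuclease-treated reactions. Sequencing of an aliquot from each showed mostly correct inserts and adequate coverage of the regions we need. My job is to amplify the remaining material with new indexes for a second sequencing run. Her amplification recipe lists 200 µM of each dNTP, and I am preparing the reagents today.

That concentration would worry me if I were making the circles. During gap filling on converted DNA with these enzymes, higher dNTP levels can reduce the proportion carrying inserts. For a fresh capture I would try 5–50 nM over 16 hours at around 50 °C, select on insert fraction and coverage, and allow for losing about half of an unbalanced panel. Since that advice has not held in every lab, I would check it by sequencing a titration.

These tubes are past that stage, though. The circles are closed, the linear probes have been digested, and her reads show that the inserts are there. Nothing I put in a PCR can change how those gaps were filled. My reaction has to make a great many copies, which nanomolar nucleotides could not support.

I'll keep her 200 µM of each dNTP, use a modest number of cycles, and include a water control. After cleanup I'll confirm the expected product size and pool the libraries. When the reads arrive, I'll collapse duplicates by molecular identifier across both runs.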